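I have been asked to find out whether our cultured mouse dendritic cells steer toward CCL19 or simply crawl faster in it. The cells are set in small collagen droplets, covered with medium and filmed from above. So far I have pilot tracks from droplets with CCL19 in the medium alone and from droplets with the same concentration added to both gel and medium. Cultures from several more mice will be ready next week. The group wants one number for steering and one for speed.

Cells sense free chemokine, and adding equal concentrations to gel and medium does not guarantee equal free concentrations. If collagen holds some CCL19, my matched droplets contain a weak gradient pointing outward, just like the test gradient. Subtracting their drift would then discard real chemotaxis. I should use them for speed and get my directional reference elsewhere.

For each mouse I therefore need four conditions: CCL19 in medium only (gradient), nowhere (baseline), in both compartments (uniform) and in gel only (reversed). I will fix one analysis window from the pilots, keep one frame interval and embed stationary beads. Jitter inflates speed at short intervals, while long intervals miss turns.

With r as distance from the droplet center, outward velocity is v = mean[r(t+Δt) − r(t)]/Δt. Speed is s = mean(step length)/Δt, and the chemotactic index is v/s.

Once I have confirmed that baseline v is near zero, my steering number is v(gradient) − v(baseline), with a confidence interval across mice. My speed number is s(uniform) − s(baseline). Reversed droplets should give negative v, although their different exposure history means the magnitude need not match.

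If baseline cells barely move, they cannot expose artifacts that require crawling. I will also rotate stimulated tracks randomly about their starting points, staying away from the rim, and check that observed v exceeds the rotated distribution.

I will list v(uniform) separately. If it is positive, v(gradient) − v(uniform) is only a conservative estimate, and finding no difference would not rule out steering.

The evidence for this drift is thin and comes from neutrophils. Adsorption is untested, and consumption or edge effects could contribute, so I must measure it in my own droplets. If they show no drift, ordinary subtraction will do.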